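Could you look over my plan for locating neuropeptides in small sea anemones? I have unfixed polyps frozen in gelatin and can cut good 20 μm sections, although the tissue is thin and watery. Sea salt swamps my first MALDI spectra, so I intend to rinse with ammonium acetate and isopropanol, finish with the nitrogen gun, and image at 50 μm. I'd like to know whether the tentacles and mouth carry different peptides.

I'd test the drying first, because nitrogen or a desiccator may fracture those tentacles enough to spoil your map. Keep one rinsed section continuously under isopropanol and load it into a critical point dryer. Replace the alcohol with liquid CO₂, exceed 1200 psi and 31 °C for 4 min, then release pressure gradually, keeping it warm. This avoids evaporation's capillary pull. The approach has only qualitative support, from planarians, so dry its neighbors conventionally and compare cracks, peptide signal and spread outside the tissue. Adopt it if it does better.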